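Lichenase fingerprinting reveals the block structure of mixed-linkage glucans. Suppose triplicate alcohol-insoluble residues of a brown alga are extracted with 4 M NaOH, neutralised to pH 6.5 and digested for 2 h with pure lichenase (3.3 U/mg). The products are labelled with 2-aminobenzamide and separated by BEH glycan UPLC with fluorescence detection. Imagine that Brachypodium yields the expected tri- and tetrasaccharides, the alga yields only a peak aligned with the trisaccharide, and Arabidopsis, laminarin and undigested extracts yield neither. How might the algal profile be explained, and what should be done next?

Let's follow one glucan chain. Alkali frees it from the wall, neutralisation leaves it in salty solution, and lichenase cuts each β-1,4 bond immediately following a β-1,3 bond. Cellotriosyl blocks emerge as the trisaccharide G4G3G, and cellotetraosyl blocks as the tetrasaccharide. Each fragment takes one fluorescent label, so the tetrasaccharide has no special way of hiding.

Could our peak be cellotriose or maltotriose eluting in the same place? Pre-existing oligomers would appear in the undigested extract, and pure lichenase does not release them from cellulose or starch. Brown algae also store laminarin instead of starch, and both laminarin and Arabidopsis give nothing. An impostor would have to supply the whole enzyme-dependent peak, which is very unlikely.

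Could our chain aggregate after neutralisation and escape digestion? A regular glucan might, lowering the yield. But accessible stretches would still release both products if both blocks were common, and Brachypodium shows that the workflow recovers both. A weak algal signal could conceal a minor tetrasaccharide, so the detection limit matters more than selective loss.

We are most likely seeing a real mixed-linkage glucan built almost entirely of cellotriosyl units joined by single β-1,3 linkages, making it more regular than the grass polymer. Next, we should confirm three hexoses by mass spectrometry and establish G4G3G against an authentic standard by HPAEC-PAD, supported by linkage analysis or NMR. A longer digest with heavier loading would put an upper limit on the tetrasaccharide content.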